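A bone researcher would naturally assume that plenty of bone debris in the blood means vigorous bone-dissolving cells. In some mice with abnormally dense skeletons, however, the marker runs high while the cells hardly work. The probable explanation is that the enlarged bone surface houses far more of them.

Hearing researchers meet something similar when they ask whether a tone rises or falls. Listeners lean towards "rising" for anything high-pitched, so a sound test uses glides covering the same range. In both fields, a number named for one property quietly takes in another.

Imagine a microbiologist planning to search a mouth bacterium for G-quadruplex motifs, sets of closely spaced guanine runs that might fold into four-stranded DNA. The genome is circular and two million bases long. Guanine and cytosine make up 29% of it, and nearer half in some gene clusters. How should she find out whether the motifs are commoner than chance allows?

Her tally, too, depends on a background quantity, and unless her controls share it, it will masquerade as a discovery. For cell numbers or pitch height, read the amount of guanine in a neighbourhood. A modest increase brings a large rise in accidental motifs. If she estimates chance by scrambling the entire genome, she dilutes the rich neighbourhoods and may announce a spectacular surplus that local composition fully explains.

In bacteria like hers, such patches often stretch for a thousand bases or more. The choice of scale matters so much that, among oral bacteria, roughly four in five enrichment calls can be expected to vanish when it is made local. She should divide the sequence into 1,000-base windows, scramble each while preserving the frequencies of adjacent letter pairs, and reassemble them in order. After about 1,000 repeats, counting both strands every time, she should claim an excess only if these versions rarely reach the real total.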